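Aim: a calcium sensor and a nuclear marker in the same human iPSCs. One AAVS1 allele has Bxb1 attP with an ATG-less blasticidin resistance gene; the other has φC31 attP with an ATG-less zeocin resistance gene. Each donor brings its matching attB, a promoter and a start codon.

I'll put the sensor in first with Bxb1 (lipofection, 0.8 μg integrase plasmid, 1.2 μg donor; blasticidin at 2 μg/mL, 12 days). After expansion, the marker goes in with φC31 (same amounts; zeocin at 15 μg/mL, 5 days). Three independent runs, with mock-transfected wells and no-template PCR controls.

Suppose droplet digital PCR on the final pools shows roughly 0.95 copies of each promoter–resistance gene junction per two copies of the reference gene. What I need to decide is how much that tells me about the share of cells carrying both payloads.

Pool averages often say little about what occurs together in a cell, but your design sets a useful ceiling. Each cell has one landing pad of each kind, so it can form at most one of each junction. A value of 0.95 per diploid genome therefore means that about 95% of cells carry that junction.

Could either integrase use the other's pad and produce misleading survivors? That would need to happen in several percent of selected cells to matter. Bxb1 and φC31 recognise distinct sequences and are effectively orthogonal, so this is very unlikely. φC31 can also use genomic pseudo-attP sites, but those insertions would neither activate the ATG-less zeocin gene nor create the junction you measure. They could add stray donor copies without inflating your count.

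A junction could also be present without its payload. However, these integrases insert the whole circular donor in one recombination event, so that requires an additional deletion or rearrangement, which should be rare beside a 95% signal.

The overlap then follows from arithmetic. About 5% of cells lack the sensor junction and about 5% lack the marker junction. If these are entirely different cells, 90% carry both, and if they are the same cells, 95% do. You can conclude that roughly 90 to 95% carry both payloads, within the precision of the ddPCR, without assuming that the integrations were independent. That figure describes DNA carriage, while the share expressing both would come from imaging or flow cytometry.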